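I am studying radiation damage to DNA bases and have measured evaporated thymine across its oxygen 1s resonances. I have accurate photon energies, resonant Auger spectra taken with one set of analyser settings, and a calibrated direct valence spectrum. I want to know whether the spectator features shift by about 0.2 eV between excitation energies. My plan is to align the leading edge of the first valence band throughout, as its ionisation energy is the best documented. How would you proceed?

I would first find out which valence band keeps its envelope. Core excitation sets the nuclei moving and can drain intensity from the start of a band. Aligning that altered edge could create an error that varies with photon energy and is as large as the shift you seek.

Compare every isolated participator (one-hole) band with the direct spectrum at each excitation energy, using matched resolution and free height and offset. Take the least changed band with a clear peak, however well documented the others are. Make sure it stays measurable, because orbitals with little density on the excited oxygen give weak participator signals.

Read that same peak's binding energy, BE_ref, from your direct spectrum, and find its kinetic energy, KE_ref, in each resonant scan. Correct the whole scan, spectators included, by adding Δ = (hν − BE_ref) − KE_ref.

Before believing a spectator shift, check that Δ does not follow the absorption curve and that the shift exceeds your uncertainty, including residual reshaping. If thymine offers no stable, isolated band, calibrate with off-resonance scans at identical analyser settings.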